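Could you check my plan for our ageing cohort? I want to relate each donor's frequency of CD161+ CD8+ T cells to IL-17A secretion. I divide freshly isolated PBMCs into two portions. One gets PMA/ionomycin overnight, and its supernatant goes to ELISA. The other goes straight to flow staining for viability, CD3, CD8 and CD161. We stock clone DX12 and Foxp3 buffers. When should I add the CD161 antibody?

A hasty answer would have you permeabilize these cells to recover signal they never lost. Surface CD161 falls in cells exposed to PMA/ionomycin, apparently by internalization, and those cells need DX12 added after permeabilization to limit undercounting. Your stimulated portion supplies only supernatant, however, and the cells reaching the cytometer are resting.

Use ordinary surface staining. Apply the viability dye, stain CD3, CD8 and CD161 before any fixation, wash and acquire. Divide live CD161+ CD8+ T cells by all live CD8+ T cells, then compare that frequency with each donor's ELISA value.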